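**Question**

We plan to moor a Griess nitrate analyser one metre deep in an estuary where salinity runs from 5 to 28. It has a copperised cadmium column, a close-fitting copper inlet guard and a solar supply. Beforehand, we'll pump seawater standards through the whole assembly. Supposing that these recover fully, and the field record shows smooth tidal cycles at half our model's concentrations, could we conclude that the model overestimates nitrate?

**Best answer**

You would be validating a leachable part in a cleaner liquid than it will meet in service. Carried-over substances can inhibit an assay, and controls reveal this only if they reproduce the samples' chemistry. After extraction with certain solvents, blood glutathione disulfide can similarly read low against unextracted standards, probably because traces of solvent inhibit the measuring enzyme.

Your carryover is copper. Estuarine thiols and chloride apparently keep it as Cu(I), which is thought to destroy the diazonium intermediate before it becomes dye. You could therefore reject a correct model.

Copper at the intake can lower readings by 20–90% while leaving believable tides and good standards. Your column proves nothing about the guard, because its copper should remain metallic. Switch to a plastic guard and a regularly replaced polymer filter. To test the original, compare it with plastic using fresh site water across your salinities, and nitrate in artificial seawater containing 8 mg/L glutathione. Judge the model only once simultaneous bottle samples agree with the analyser.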